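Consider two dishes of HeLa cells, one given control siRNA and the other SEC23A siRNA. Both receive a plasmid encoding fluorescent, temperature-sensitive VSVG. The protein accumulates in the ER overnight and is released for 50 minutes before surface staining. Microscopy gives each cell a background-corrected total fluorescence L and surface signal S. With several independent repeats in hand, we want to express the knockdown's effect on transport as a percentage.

Plasmid uptake varies, so L spans a wide range. In a simplified model, a cell delivers a fraction f of its cargo until it reaches a capacity C. Then S = min(fL, C), and transport is T = S/L = min(f, C/L).

Knockdown lowers capacity to C′, with the remainder presumably supplied by SEC23B. While fL stays below C′, both conditions give T = f. Above that load they diverge, and their ratio falls toward C′/C. Most cells have modest L, so a pooled median shows little change. Capping L removes precisely the cells that reveal C′.

It follows that we must keep bright cells and compare within load classes. Fix common boundaries per repeat, provisionally calling the control's top fifth high and dividing the rest into low and medium. Report each class's inhibition as 100 × (1 − R), where R is median knockdown T over median control T. Across repeats, test log R(high) against zero first, then log R(high) − log R(low).

Compensation is assumed here, so check that measured curves of T against L actually diverge.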